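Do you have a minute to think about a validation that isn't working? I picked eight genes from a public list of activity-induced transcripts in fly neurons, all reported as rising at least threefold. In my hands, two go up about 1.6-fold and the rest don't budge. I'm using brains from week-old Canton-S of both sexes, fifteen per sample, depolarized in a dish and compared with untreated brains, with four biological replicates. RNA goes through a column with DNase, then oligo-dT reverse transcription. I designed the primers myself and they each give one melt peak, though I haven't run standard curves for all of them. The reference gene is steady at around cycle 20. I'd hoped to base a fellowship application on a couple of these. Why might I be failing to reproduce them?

My best bet is that the list came from different conditions. Activity-induced genes in flies vary greatly with stimulus and cell type, and a threefold rise in sorted neurons can vanish in whole brain. Check the source's cells, stimulus and timing, and favour well-expressed hits from the closest match.

Next likeliest is weak or mistimed stimulation, or controls already induced by dissection. If you use high potassium for an hour or less, try 90 minutes of continuous exposure before dropping any genes, because it induces them more slowly than optogenetic or thermogenetic firing. The quickest test is to run Hr38 and sr on your existing cDNA, relying mainly on Hr38, which responds more strongly. Strong induction means your preparation works and points to the gene choice. If they barely move, make fresh saline and, since the peak time is uncertain, sample at 60, 90 and 120 minutes, with time-matched mocks and freshly dissected brains. If mocks exceed fresh brains, try resting them for an hour or two before stimulating.

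Primers come third, since modest inefficiency would not erase a threefold change. Check that they detect the induced isoform and give 90 to 110% efficiency. If the source measured nascent or nuclear RNA, try random hexamers and intronic primers, with no-RT controls.

For the fellowship, a consistent 1.6-fold rise in whole brain is worth pursuing. Confirm those two independently at their best time point, using one sex to reduce variation. If they stay modest, HCR in situ can reveal a larger response in a subset of neurons.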